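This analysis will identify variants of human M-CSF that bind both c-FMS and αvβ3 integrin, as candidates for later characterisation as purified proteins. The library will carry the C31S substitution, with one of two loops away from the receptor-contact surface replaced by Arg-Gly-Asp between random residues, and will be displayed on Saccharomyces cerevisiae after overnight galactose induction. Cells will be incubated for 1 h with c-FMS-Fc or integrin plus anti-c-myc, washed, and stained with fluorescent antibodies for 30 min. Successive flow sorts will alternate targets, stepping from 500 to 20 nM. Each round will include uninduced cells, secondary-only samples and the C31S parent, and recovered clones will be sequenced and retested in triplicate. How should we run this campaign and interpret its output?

My first question is whether M-CSF on a yeast wall still presents a meaningful receptor site. It passes through the secretory pathway, where its internal disulfides can form, and its receptor-binding domain does not need mammalian glycans. C31S removes the interchain disulfide while leaving the core fold available for binding. Tethering or yeast glycans could shift apparent affinity, but to mislead the campaign they would have to abolish binding or substantially reorder the variants. That seems unlikely with a shared scaffold and insertions away from the contact surface, and the C31S parent directly tests whether the displayed fold binds c-FMS.

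I also consider avidity, since c-FMS-Fc is bivalent and each cell displays many copies. Bright cells could simply express more, but gating binding against c-myc largely handles that. The remaining avidity could flatter affinity considerably without turning a nonbinder into a specific binder, so it matters little for choosing candidates.

Finally, could the sorts favour clones that bind detection reagents? Alternating targets works against this, particularly with different detection antibodies, and secondary-only samples would expose it. The parent should bind c-FMS but not integrin, which shows whether integrin binding depends on the new loop.

I would run the campaign as planned. I would keep suitable divalent cations, such as magnesium or manganese with calcium, in the integrin incubations and washes, avoid EDTA, and keep washes and secondary staining cold. I would collect cells with high binding relative to c-myc, gating generously at 500 nM and tightening towards 20 nM, with target in excess. Sequenced clones that reproducibly bind each target above the controls are credible dual-binding candidates, and recurring RGD flanks suggest favourable loop contexts. Solution affinity, oligomeric state, integrin selectivity, simultaneous binding and antagonism can then be established with the purified proteins.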